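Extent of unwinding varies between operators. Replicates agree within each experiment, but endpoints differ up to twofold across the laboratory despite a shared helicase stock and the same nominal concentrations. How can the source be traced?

My best bet is that operators deliver different amounts of active helicase because they dilute and hold it differently. A crossover will locate the difference fastest. Have the highest and lowest scoring operators work side by side, each testing both people's enzyme dilutions with both sets of reagents. Then see what the endpoint follows.

1. If it follows the enzyme dilution, suspect adsorption or inactivation. Use single-use aliquots, low-binding tubes and a common cold diluent with 0.1 mg/ml BSA, and fix the delay before use.

2. If it follows the reagents, swap DNA first, then ATP and buffer. Excess unannealed strand can trap enzyme, and ATP or magnesium errors alter activity. Replace the culprit with a shared batch.

3. If it follows the person, watch each other work. Check pipettes, temperature inside the tube, addition order and the delay after quenching, when strands can reanneal. Avoid pipetting below 2 µl, and include capture oligo in any stop mix.

Before doing this, have everyone quantify the same raw data, since background subtraction and normalisation can create the whole discrepancy and take minutes to check. Also ask whether each person preincubates the helicase with DNA or with ATP and magnesium. Meeting ATP first can roughly double the endpoint, possibly by activating or stabilising the enzyme, though yours may not respond. If habits differ, have one person run both orders with matched concentrations and preincubation times.

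If the difference disappears side by side, adopt that day's protocol and include a common reference reaction in every experiment. A short time course will also show whether your endpoint is really a plateau.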